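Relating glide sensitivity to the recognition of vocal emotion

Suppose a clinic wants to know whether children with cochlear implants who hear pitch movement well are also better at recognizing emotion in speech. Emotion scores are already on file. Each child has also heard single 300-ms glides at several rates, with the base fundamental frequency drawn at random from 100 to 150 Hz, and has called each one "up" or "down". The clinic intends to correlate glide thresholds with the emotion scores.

The correlation will inherit any bias in the thresholds. Listeners tend to call high sounds "up" even when randomization makes height useless, so steep falls that start high may be labeled rises. First plot accuracy against base frequency and rate, separately for each direction. Opposite slopes against frequency, or worsening accuracy on steep falls, call for remeasurement. Play a reference glide, then its copy and its reversal in random order, all spanning one frequency range, and ask which differed. Allow for plateaus well below perfect, and correlate thresholds read at a low criterion, about 65% correct.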